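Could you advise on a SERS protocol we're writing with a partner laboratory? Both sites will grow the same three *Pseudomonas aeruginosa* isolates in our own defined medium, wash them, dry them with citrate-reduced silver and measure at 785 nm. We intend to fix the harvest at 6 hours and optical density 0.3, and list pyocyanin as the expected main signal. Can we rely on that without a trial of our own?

No. Pyocyanin dominates washed, dried PAO1 at 6 hours and is insignificant at 3 and 24, but that timing isn't established for your medium, and some isolates give nucleobase spectra. Broth colour won't tell you which you have.

Measure each isolate at all three times on three separate days, at optical density 0.3, beside a pyocyanin standard, blank colloid and the filtered last wash. Pigment seen only with cells is cell-associated. If the wash shows it, wash more and retest. If it never appears, compare with nucleobase standards. Then write the most consistent harvest time into both sites' protocol.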